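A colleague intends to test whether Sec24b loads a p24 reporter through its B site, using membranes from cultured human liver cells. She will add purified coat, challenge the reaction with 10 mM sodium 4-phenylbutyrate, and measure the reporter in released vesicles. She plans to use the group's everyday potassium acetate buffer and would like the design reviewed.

The buffer needs changing. Acetate occupies the drug-binding B-site arginines in human Sec24a crystals grown in 500 mM acetate. If it also competes during budding, she could underestimate inhibition, and Sec24b cannot be presumed immune. Chloride works for Sec24d with CHO membranes, though it is not proven better, so she should confirm coat-dependent budding in her system. She should store coat in 500 mM NaCl, add 10 mM NaCl to controls, and use 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2 for the final wash and reaction.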